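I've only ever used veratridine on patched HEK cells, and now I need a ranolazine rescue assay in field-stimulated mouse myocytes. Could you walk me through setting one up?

Start near 20 nM veratridine, find a moderate, survivable effect, then test whether 10 µM ranolazine reduces it. Your HEK dose could be a hundredfold or more too high and cause irreversible hypercontracture. Without a pipette controlling voltage and sodium, a few modified channels add sodium with every beat, and sodium/calcium exchange then loads the cell with calcium. Make 10 mM stocks of both drugs in DMSO, freeze aliquots, dilute the veratridine serially and match the solvent throughout. Handle veratridine powder in a hood, as it is highly toxic.

Use quiescent, clearly striated rods on laminin within about six hours of isolation. Load with 1 to 2 µM fura-2 AM for fifteen minutes at room temperature, then wash and allow twenty minutes for de-esterification. Perfuse with Tyrode's containing 1 to 1.2 mM calcium and pace at 1 Hz, about 20% above threshold, rejecting cells with unpaced events. Keep temperature constant, ideally 35 to 37 °C, although cells last longer at room temperature.

Spend the first isolation titrating in separate dishes, since the right dose may differ with your temperature and bath calcium. You want extra transients between stimuli within minutes, without hypercontracture over a full run. If cells die, lower the dose. If little happens, raise it in small steps or try 2 Hz, since veratridine acts on open channels.

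For the assay, record each cell at baseline, in veratridine, with ranolazine added, then in veratridine alone again. Allow at least three minutes per step and record the final 50 seconds continuously at 20 Hz or faster, logging stimulus times. I'd count unpaced transients as the primary endpoint, with diastolic ratio and decay secondary. Count from raw traces, since averaging hides these events. Rescue may be partial, and events should return when ranolazine is removed. Run vehicle, ranolazine alone and veratridine time controls from each heart in random order, because overload can progress. If drift is substantial, pretreat separate cells with ranolazine or vehicle for ten minutes, then add veratridine and measure at a fixed time.

Aim for several cells per condition from about five mice, analyze by heart or with a mixed model, and count cells that die. Ranolazine also blocks some peak sodium current, so check capture before calling a quiet cell rescued. Use a fresh coverslip each run and flush thoroughly, since veratridine carryover can spoil the next baseline.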